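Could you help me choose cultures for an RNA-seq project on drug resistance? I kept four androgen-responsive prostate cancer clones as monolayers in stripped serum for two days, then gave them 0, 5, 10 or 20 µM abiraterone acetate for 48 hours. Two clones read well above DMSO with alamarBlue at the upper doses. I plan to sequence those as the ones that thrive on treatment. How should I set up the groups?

Hold off on assigning groups, because your brightest clones may not have grown at all. In androgen-deprived monolayers, abiraterone acetate can push alamarBlue upward with dose while DNA and ATP remain level or slip a little. Each cell appears to reduce more dye, so you could end up sequencing clones sorted by reducing activity.

First, repeat the treatment with matched wells for fluorescence, DNA and ATP, and look at the cells before harvesting. Give every clone its own stripped-serum DMSO control.

Next, subtract blanks and divide each readout by that control. Calculate R = relative fluorescence / relative DNA. The dye overstates cell number by 100 × (R − 1) percent. Work this out for each clone, since the effect is documented in only two related lines from one laboratory and its size may vary. Drug and dye in empty wells will not reveal it.

Finally, group the clones by DNA or counts across independent repeats. If those measures do not separate them, this assay gives you no resistant group to sequence.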